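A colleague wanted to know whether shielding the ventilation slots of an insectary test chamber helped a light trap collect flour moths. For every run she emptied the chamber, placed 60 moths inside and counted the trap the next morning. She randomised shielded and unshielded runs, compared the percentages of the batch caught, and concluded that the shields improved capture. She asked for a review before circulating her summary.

Her reading is sound. Trap percentages can deceive when insects must find their own way in, because a shield may keep some out and shrink the room count without adding to the catch. She put 60 moths inside every time and divided by that number, so a larger percentage necessarily means more moths trapped. The ordinary comparison across runs can go out with its confidence interval. Since labs have had mixed results with modified openings, readers should confirm the benefit in their own chambers.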